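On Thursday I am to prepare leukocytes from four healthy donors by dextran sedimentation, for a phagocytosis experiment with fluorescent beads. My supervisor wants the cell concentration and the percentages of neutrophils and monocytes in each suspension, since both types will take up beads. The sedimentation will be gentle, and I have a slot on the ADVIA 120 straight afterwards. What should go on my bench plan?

I must put some of each suspension on a cytospin slide, give it a Pappenheim stain and classify several hundred cells by eye. Those tallies will supply my percentages, because cell appearance does not rely on peroxidase. The ADVIA's classification does, and even gentle dextran sedimentation dims that signal enough for some human neutrophils to pass as monocytes. Its report would inflate one of my phagocyte populations at the other's expense. Their sum stays the same, so I will keep my slot and copy down only the total leukocyte concentration.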